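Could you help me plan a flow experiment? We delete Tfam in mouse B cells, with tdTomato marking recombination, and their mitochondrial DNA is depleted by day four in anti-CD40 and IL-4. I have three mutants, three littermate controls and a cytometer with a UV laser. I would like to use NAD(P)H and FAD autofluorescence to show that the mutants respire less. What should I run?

Build the experiment around resting controls and the response to oligomycin. Acute respiratory inhibition makes NADH accumulate, but activated B cells with impaired mitochondrial DNA replication can stay near resting NAD(P)H levels, missing almost the whole gain that activation brings. With similar or higher FAD, their FAD/(NAD(P)H+FAD) ratio exceeds that of controls. A baseline alone could therefore make your mutants look like the better respirers.

1. Prepare resting and activated cells of both genotypes. Gate matched surface-marker subsets, and use tdTomato-negative cells as internal controls.

2. Equilibrate aliquots for 45–60 minutes in media with and without glucose. Keep the acquisition temperature constant.

3. Excite at 355 nm, collecting NAD(P)H at 450/50 and FAD at 560/40. Verify that tdTomato and your antibodies affect neither channel. Calculate the ratio from medians, and report both signals beside it.

4. Record a baseline, add oligomycin, titrated around 10 µM, and read until the signal plateaus. Respiring cells gain NAD(P)H. A high ratio with a flat response suggests defective respiration, making this your most informative comparison.

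5. Follow with about 5 µM FCCP, which should reverse the rise in controls. If you then add rotenone and antimycin A at 1 µM each, read repeatedly, since mutants can briefly overshoot.

6. Give a separate starved aliquot 10 mM glucose. Rising NAD(P)H and a falling ratio show that it can use glucose. Mutants may respond more strongly, so the medium can change the gap between genotypes.

7. Confirm the defect by oxygen consumption, because the ratio cannot rank genotypes by respiration.

The reversal rests on limited mouse B cell work, and other labs' results are mixed, so establish its direction and size with your own controls. You would also need biochemical assays to distinguish NADH from NADPH, or a smaller pool from a more oxidized one.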